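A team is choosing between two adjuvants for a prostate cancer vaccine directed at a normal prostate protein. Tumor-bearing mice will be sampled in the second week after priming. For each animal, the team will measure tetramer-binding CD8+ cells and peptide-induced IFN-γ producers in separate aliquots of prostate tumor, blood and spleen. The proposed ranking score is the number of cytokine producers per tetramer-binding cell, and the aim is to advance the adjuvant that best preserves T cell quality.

Consider what each tube counts. Specific cells belong to four groups: B cells register in both assays, M only bind tetramer, P only produce IFN-γ, and U register in neither. Group P can exist because prolonged, abundant peptide triggers cells whose receptors are too sparse or weak for stable staining.

The proposed score is (B + P)/(B + M), whereas the true responding share is (B + P)/(B + M + P + U). If responders lose tetramer binding, they move from B to P. The score's numerator stays fixed while its denominator shrinks, so deteriorating cells could make their adjuvant win.

Rank on quantities that avoid this denominator. Among IFN-γ+ cells, compare IFN-γ intensity, TNF-α coproduction and CD107a exposure, using spleen as a reference. Then test tenfold peptide dilutions and calculate response at each dose ÷ top-dose response, verifying a plateau. Higher intermediate values mean better functional avidity.

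Report both background-subtracted counts too. Whether P outweighs M in prostate tumors is unestablished, so check each arm for tetramer/IFN-γ below one in tumor but near one in blood.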